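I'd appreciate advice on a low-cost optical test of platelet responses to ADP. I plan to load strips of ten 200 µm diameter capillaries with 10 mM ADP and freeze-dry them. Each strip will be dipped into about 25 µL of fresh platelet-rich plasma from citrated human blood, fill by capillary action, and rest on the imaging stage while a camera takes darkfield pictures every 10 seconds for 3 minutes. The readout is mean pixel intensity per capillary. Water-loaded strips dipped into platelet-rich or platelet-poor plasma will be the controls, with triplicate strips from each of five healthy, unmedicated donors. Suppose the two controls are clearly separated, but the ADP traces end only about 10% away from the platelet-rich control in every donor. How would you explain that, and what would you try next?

I'll start by following the ADP. Refilling the loaded volume restores nominally 10 mM, about a thousand times a usual activating dose. Incoming plasma could sweep it towards the meniscus, but nearly all would have to go to leave a region unstimulated. Such excess could also bind calcium or, if unbuffered, acidify the plasma, so I'd lower it, though I still expect activation.

Next, activated platelets must meet. Filling supplies only seconds of shear, and then the plasma stops. At roughly 300,000 platelets per microlitre, I estimate that Brownian collisions need about 15 minutes to halve the particle count, even if every encounter sticks. Settling adds little. Three minutes therefore gives mostly single platelets and some doublets, whereas stirred aggregometry builds large clumps.

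Finally, I follow the light. Those platelets all remain in the capillary and still scatter, so mean intensity barely moves. Shape change alone could plausibly shift it by several percent. The separated controls show that the camera detects platelet removal, which hardly happens here.

My likeliest explanation is therefore activation with little aggregation, because nothing keeps the sample moving. I'd next stir plasma with 10–20 µM ADP for three minutes, then load it into blank strips beside stirred plasma without ADP. A large difference that disappears without stirring would confirm this. I'd then add back-and-forth flow or a magnetic mixer to the strips, titrate the loaded ADP downwards, and measure pixel variance alongside the mean to detect clumps.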